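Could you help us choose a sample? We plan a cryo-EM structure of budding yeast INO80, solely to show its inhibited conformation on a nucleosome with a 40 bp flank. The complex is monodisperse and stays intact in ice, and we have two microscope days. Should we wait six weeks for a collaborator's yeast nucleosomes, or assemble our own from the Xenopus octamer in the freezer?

Most people would fear that so large a complex will fall apart on freezing, but yours survives it.

Your second option does pair an enzyme with a substrate from a distant species. That can conceal activity, probably by favouring a resting state over an activated one. On long flanks, yeast INO80 slides Xenopus nucleosomes far more slowly than yeast ones, and they hide the shape change that an ATP analog otherwise brings about.

To lose that information, though, you would have to be looking for the activated enzyme. You want only the inhibited conformation on a short flank, and Xenopus nucleosomes are adequate for showing it. Six weeks of waiting would buy nothing that this question needs. Assemble the freezer octamer on your 40 bp construct, bind INO80, and collect as usual.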